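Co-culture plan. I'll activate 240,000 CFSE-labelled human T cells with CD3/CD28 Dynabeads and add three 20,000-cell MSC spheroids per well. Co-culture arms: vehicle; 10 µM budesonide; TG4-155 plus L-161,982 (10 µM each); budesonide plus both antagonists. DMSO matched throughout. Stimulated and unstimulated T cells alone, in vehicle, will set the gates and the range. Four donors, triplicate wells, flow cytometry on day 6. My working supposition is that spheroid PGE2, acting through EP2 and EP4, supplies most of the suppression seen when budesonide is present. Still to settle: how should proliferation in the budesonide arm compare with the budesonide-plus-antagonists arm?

The signal begins as PGE2 made in the spheroids. Budesonide can reduce COX-2 expression, so it could cut the supply. However, spheroids induce this pathway during aggregation, before meeting the drug, and the supposition requires that enough output persists. Measuring supernatant PGE2 would check this.

Released PGE2 partly binds albumin or degrades, and the remainder reaches EP2 and EP4, raising cAMP and restraining IL-2 production and division. Serum binding and competition from PGE2 could weaken the blockade, but 10 µM is hundreds of times or more above the antagonists' nanomolar affinities, so substantial blockade is likely.

The last step is CFSE dilution, which also registers direct drug effects. Budesonide is present in both arms, so its own inhibition mainly limits the recovery possible, and strong CD28 costimulation blunts that inhibition. To mimic rescue, the antagonists would have to markedly boost T cells independently of spheroids, which is unlikely because purified T cells make little PGE2. Off-target slowing is more plausible, but would have to be severe to cancel the release of most of the suppression. The antagonist-only co-culture and viability staining would reveal gross toxicity.

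On the stated supposition, proliferation should therefore be low with budesonide and clearly higher with budesonide plus both antagonists, recovering much of the way towards stimulated T cells alone, though probably not completely. Putting a number on PGE2's share additionally requires spheroid-free stimulated wells with budesonide, with and without antagonists, because those define the true ceiling for rescue.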